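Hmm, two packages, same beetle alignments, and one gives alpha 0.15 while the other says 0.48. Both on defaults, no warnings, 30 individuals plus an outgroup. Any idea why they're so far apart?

My best bet is that the packages treat rare variants differently. Slightly deleterious amino acid variants inflate nonsynonymous polymorphism and pull a standard McDonald-Kreitman alpha down. Methods that drop rare variants, extrapolate to high frequency or fit a distribution of fitness effects correct for this, and could easily turn 0.15 into 0.48. Check each package's default method and frequency cutoff first.

Next I'd suspect how genes are combined. Summing counts, averaging per-gene alphas and fitting a likelihood model can give quite different answers. Per-gene averages are especially unreliable because small counts produce large negative values, and packages may silently drop genes with zeros. The other candidate is the counting itself, including how gaps and missing genotypes are handled, whether divergence is corrected for multiple hits, and whether ambiguity codes are read as heterozygotes or discarded.

The quickest way to separate these is to export Dn, Ds, Pn and Ps from both, sum them over the same genes, and calculate alpha yourself as 1 minus (Ds × Pn)/(Dn × Ps). If the counts match, the difference lies in the estimator or pooling. If polymorphism counts differ, look at cutoffs, missing data and heterozygotes. If mainly divergence differs, look at the multiple-hit correction and the definition of a fixed difference. Should that leave it unclear, run one short, gap-free gene through both and count it by hand.

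Then rerun both with matched settings, once with all variants and once excluding those below about 15% frequency. If both move from near 0.15 towards 0.48, you have your explanation.

For reporting, I'd use asymptotic MK on pooled counts if you have thousands of coding SNPs, or Grapes or polyDFE if you want to model fitness effects and demographic distortion. With only a few genes, stick to the cutoff. Give the uncorrected value alongside, and bootstrap over genes about 1,000 times, since a small dataset may leave both numbers within the same interval.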